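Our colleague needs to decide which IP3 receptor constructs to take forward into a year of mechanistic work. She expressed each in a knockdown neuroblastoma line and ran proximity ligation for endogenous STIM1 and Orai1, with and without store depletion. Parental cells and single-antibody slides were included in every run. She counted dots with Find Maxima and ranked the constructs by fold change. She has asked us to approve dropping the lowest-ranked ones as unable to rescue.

Hold the shortlist until the parental controls have shown whether count, area or intensity best reports the response. Depletion clusters STIM1 and Orai1, which can give bigger spots with no gain in number. Find Maxima loses that size information, so a construct that rescues well could be dropped. Counts do rise in some laboratories, and the disagreement remains unexplained, which is why she should test this in her own line.

First confirm that compared samples were processed together with equal amplification times, because amplification also changes spot size. Then reanalyse as follows, treating the settings as sensible defaults.

1. Use unsaturated confocal images with several pixels across the smallest spot. Keep plane selection or projection consistent, bearing in mind that projections can fuse spots at different depths.
2. Draw cell boundaries independently of the ligation signal, and subtract background.
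3. Set a single threshold for each experiment from the single-antibody slides, making sure unstimulated spots remain. Thresholding each image automatically would distort area.
4. Run Fiji's Analyze Particles in each cell, excluding noise with a minimum size. Leave out watershed, circularity filtering and any tight maximum, which would split or reject enlarged spots.
5. Export count, total area and integrated intensity. Calculate mean spot area in µm² as total area divided by count, leaving it undefined where there are no spots.
6. Using parental cells alone, select the measure that most reproducibly distinguishes depleted from resting samples. Record it as primary before revisiting the constructs. This choice matters most to the ranking.
7. Calculate the change on depletion within each line, then compare those changes between lines across independent experiments.

Before discarding anything, check that area and intensity agree and that the ranking survives modest threshold shifts. Test whether apparent rescue goes with restored store-operated calcium entry. If area is chosen, report it as a relative index of proximity, since it does not give a number of complexes.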